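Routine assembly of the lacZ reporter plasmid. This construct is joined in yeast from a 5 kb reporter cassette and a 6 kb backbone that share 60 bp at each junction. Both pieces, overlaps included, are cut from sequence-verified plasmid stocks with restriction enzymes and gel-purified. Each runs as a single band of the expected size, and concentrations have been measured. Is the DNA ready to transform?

Long PCR products with primer-added overlaps can have incomplete ends that gels miss. These pieces are excised from verified plasmids, so their overlaps do not depend on a PCR reaching completion. Proceed as usual.

1. Accept the bands, because the sequence and cut sites already define the ends.
2. Transform about 50 fmol of each piece, so that the partners are equimolar.
3. Plate a backbone-only control to estimate background.
4. Check both junctions by colony PCR, since growth shows only that the marker is present.
5. Sequence the clone you keep, because later work relies on it.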